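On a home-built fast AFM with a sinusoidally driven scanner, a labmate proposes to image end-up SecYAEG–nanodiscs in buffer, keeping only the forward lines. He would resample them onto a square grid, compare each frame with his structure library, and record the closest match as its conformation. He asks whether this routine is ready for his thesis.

Taking the best-correlated structure assumes one pose per frame, yet this scanner also records lines successively while the complex moves. In SecYAEG simulations, whose jitter may exceed real motion, that reduces exact-state accuracy by over half. Resampling leaves the mixed poses in place.

He should train a combined classifier and denoiser on simulated images with each line separately shifted, tilted and rotated, over a range covering his distortion. This largely prevents wrong labels on comparable simulations. For the thesis, he should use the network's states and fit their orientations to its denoised output.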